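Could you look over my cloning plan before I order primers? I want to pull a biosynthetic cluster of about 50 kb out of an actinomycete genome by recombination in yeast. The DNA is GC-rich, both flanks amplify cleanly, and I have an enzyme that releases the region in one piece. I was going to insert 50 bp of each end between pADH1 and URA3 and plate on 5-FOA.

A quick attempt could leave you with bare plates and the false impression that your cluster is unclonable. Hooks that short sometimes work, but they can fail repeatedly, and their position holds only about 130 bp. Since your flanks amplify, I would do this instead.

1. Amplify about 1 kb per boundary, inside your restriction fragment, preserving the outer genes' promoters.
2. In a backbone with no other cassette, assemble left arm, pADH1, short linker, URA3 and right arm, with the arms oriented as in the genome. This is the change that counts.
3. Open the vector at a unique site in the linker.
4. Give spheroplasts 0.1–0.2 µg vector plus 2–4 µg digested DNA, and select for the backbone marker with 1 mg/ml 5-FOA.
5. Verify both ends and the center by PCR, then map plasmids by digestion.

Keep the counter-selection, because long arms alone yield mostly empty circles. Here those circles express URA3 and kill their hosts, while true captures lose it. Experience with this arrangement is slim, so let your screen tell you how well it works.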